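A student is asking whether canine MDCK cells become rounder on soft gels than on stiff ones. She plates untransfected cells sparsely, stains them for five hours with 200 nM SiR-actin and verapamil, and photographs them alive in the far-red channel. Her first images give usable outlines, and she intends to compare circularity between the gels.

Switch to SiR-XActin, a different compound, and drop the verapamil before collecting more images.

**1. Why replace a stain that gives usable outlines?**

SiR-actin binds tightly and stabilises filaments, so it can change the shape being measured. In HeLa cells, even 100 nM for six hours can cause aggregates and blebs, and verapamil can bring on blebbing within an hour. Blebs lengthen the perimeter, which should lower circularity. SiR-XActin binds about 100 times more weakly and disturbs actin less.

**2. How should she apply the new probe?**

She should add 0.5–1 µM to the medium and incubate at 37°C for about two hours. She should image without washing, because the signal leaves quickly.

**3. Can she assume that MDCK cells respond like HeLa cells?**

She cannot, because effects vary with cell type and the evidence comes from the probe's developers. She should run a pilot on both gels for the full staining and imaging time, choose the lowest dose that outlines most cells, and compare circularity and blebbing with solvent-only controls in transmitted light.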